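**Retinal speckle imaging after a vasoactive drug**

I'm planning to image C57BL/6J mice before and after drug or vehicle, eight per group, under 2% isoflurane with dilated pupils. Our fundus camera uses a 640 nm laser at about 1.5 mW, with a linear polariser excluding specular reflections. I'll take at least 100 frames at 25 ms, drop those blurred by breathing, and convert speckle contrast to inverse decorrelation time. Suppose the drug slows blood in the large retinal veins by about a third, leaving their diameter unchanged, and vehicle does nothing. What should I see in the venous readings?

Moving red cells make the speckle pattern fluctuate, so faster blood blurs it more within each exposure, and inverse decorrelation time scales roughly with speed. Could wall reflections or absorption mimic a flow change? The polariser rejects most glare, haemoglobin absorbs weakly at 640 nm, and contrast is normalised to mean intensity. With diameter unchanged, both contributions also stay essentially the same before and after dosing, so they cannot create the difference.

You should see venous inverse decorrelation time fall by about a third, perhaps slightly less because of residual static scatter. Speckle contrast itself should rise by roughly 20%, while vehicle-treated mice stay near their own baselines.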